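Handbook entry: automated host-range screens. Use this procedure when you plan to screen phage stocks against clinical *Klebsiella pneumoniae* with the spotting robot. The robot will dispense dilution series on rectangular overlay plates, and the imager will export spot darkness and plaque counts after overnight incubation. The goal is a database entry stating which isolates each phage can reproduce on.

1. Flag every opaque spot whose dilution series lacks plaques, and confirm by eye. In ordinary spot tests on this species, some such pairs amplify in broth while most do not. Expect the same here, since the imager only sees the lawn.
2. Infect each flagged isolate in exponential-phase LB culture at 0.1 phage per cell. Titrate immediately to obtain a baseline.
3. Add three controls. Phage in medium reveals drift, phage with its propagation strain confirms that amplification is possible, and isolate alone reveals spontaneous phage release.
4. Incubate for 24 hours at 37 °C and 110 rpm, the conditions under which the effect is known.
5. Remove cells and titrate on the propagation strain, where the stock makes countable plaques.
6. Redo runs in which the propagation strain fails. Identify the progeny if the isolate alone gives plaques.
7. Repeat independently, because rises can be under tenfold. Our practical cutoff is a consistent increase beyond titration error and drift.
8. Enter positives as "amplifies in broth", apart from plaquing hosts, because the increase's origin remains open. Enter negatives as "no amplification detected under these conditions".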